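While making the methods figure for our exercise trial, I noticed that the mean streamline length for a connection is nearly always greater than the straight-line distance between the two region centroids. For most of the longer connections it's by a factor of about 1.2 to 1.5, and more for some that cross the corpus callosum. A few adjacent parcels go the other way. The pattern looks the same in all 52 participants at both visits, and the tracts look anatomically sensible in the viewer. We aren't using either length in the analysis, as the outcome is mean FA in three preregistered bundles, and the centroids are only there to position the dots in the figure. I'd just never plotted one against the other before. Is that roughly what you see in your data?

Yes, that's the normal pattern, and ratios of 1.2 to 1.5 are unremarkable. Tracts curve around the ventricles and deep grey matter, so they usually exceed the straight-line distance. Callosal connections can have much larger ratios because fibres dip down to the corpus callosum and climb back up, even between regions that sit close together across the midline.

Adjacent parcels can go the other way because streamlines end near their shared border, while the centroids sit farther apart.

None of this affects your preregistered FA outcome, so carry on with the figure. If you join the dots with straight lines, just say in the caption that nodes mark region centroids and the connections are schematic.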